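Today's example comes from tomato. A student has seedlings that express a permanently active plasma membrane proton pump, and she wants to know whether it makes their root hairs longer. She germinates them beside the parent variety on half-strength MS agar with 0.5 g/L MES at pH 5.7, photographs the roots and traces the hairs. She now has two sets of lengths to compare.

Before she compares them, ask yourselves where the protons go. They enter the agar, where about 2.5 mM MES may be too little to hold the pH. Acidic surroundings shorten hairs, so a root that pumps hard can stunt its own. Her result could even have the opposite sign on a better buffered plate.

She should therefore grow both genotypes on her standard medium and, alongside it, on 10 mM MES. That is 1.95 g of anhydrous MES per litre in total. She sets both media to pH 5.7 with KOH, ideally matches their potassium, and photographs everything at one age. She measures several hundred hairs per group, counting seedlings or plates as replicates.

Next she subtracts the parent's mean from the transgenic mean on each medium and tests the genotype-by-buffer interaction. A deficit that vanishes or becomes an advantage at 10 mM points to acidified agar.

This concentration comes from limited work in Arabidopsis, so she should check that the parent tomato grows normally on it.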